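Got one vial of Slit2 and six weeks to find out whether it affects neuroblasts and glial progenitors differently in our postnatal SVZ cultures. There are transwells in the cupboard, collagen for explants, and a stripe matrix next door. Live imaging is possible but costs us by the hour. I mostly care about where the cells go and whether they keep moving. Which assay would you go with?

I'd use the stripes, with a few short live sessions. They need little protein, let you compare both cell types in the same dish, and show both where cells go and whether they stall. Endpoint counts alone can confuse repulsion with reduced motility.

Split the Slit2 into single-use aliquots in low-binding tubes and store at -80°C, keeping carrier BSA out of the coating solution because it competes for the surface. Pilot about 10 and 50 µg/ml, as your vial allows, with a fluorescent tracer to mark the lanes. Coat for 30 to 60 minutes at 37°C, rinse, then cover everything with laminin at about 20 µg/ml. Include control stripes with tracer and an inert protein matched to each dose, and plate sparsely enough to track single cells.

Spend the first two weeks on fixed endpoints at about 24 hours, staining for DCX to identify neuroblasts and Olig2 or GFAP for your glial population. SVZ neuroblasts are known to be repelled by Slit, so they are your best internal activity check. A dose that repels one cell type can be too low to stop another, which may or may not apply to Slit2, so check the glia at 50 µg/ml before settling on the lower dose. Use weeks three to five to film three independent preparations, taking frames every 5 to 10 minutes for 6 to 8 hours, with all conditions in one multiposition session. Fix immediately, stain and relocate the fields to identify each tracked cell. Score occupancy, turns at boundaries, speed and time paused, comparing each cell type with its own control, since their baseline speeds differ. That leaves a week spare.

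Stripes test bound Slit2, so a negative result doesn't exclude a response to a soluble gradient. If the pilot shows nothing, or neuroblasts won't migrate on laminin, switch to explants in collagen mixed with Matrigel, 200 to 400 µm from a Slit2 source, and compare the near and far sides after one to two days. Aggregates of Slit2-transfected cells would spare your vial. I'd choose transwells only for a dose response, since they use more protein and hide how the cells move.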